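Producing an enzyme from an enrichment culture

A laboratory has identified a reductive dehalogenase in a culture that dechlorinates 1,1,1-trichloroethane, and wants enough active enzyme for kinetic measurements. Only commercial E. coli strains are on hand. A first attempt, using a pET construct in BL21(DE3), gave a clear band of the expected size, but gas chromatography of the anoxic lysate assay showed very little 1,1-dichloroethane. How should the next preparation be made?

A reductive dehalogenase works only when it holds cobalamin and two [4Fe-4S] clusters, so the amount of protein is a poor guide to activity. The choice of expression system matters most. A trc construct in DH5α can give severalfold more activity than BL21(DE3), and the advantage over a T7 system can exceed tenfold. Slower synthesis may let folding and cofactor insertion keep up, although the promoter's separate contribution is unknown.

1. Clone the gene under trc and transform DH5α. Add the B12 uptake genes btuCEDFB on high-copy pRSFDuet. Do not let this helper's T7 promoters push you into a DE3 host. DH5α gives useful activity alone, and the helper can roughly double both activity and cobalt loading, possibly through background transcription.

2. Grow aerobically in rich medium, adding 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill the culture, purge with nitrogen, and add iron and cysteine. Induce with 1 mM IPTG overnight at 15 °C, and exclude oxygen thereafter.

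3. Assay lysates with titanium(III) citrate and methyl viologen. Compare hosts bearing identical plasmids, and compare the helper with its empty vector, ranking by product per amount of cells. These controls matter because the host preference rests on a single enzyme, the helper's mechanism is unconfirmed, and the standing of K-12 DE3 strains is unknown.

4. Settle the host using an enzyme with a known substrate before screening unfamiliar ones. A negative from a weak system is inconclusive.

5. Purify the enzyme and calculate occupancy as moles of cobalt divided by moles of enzyme. Full loading is one cobalt, eight irons and eight acid-labile sulfides. Divide specific activity by occupancy. If the quotient is steady across conditions, loading probably explains their differences.

Measure occupancy for every new enzyme, since one system may load most molecules of one protein and few of another. If a strain engineered for iron-sulfur assembly becomes available, give it priority, as it may do considerably better.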